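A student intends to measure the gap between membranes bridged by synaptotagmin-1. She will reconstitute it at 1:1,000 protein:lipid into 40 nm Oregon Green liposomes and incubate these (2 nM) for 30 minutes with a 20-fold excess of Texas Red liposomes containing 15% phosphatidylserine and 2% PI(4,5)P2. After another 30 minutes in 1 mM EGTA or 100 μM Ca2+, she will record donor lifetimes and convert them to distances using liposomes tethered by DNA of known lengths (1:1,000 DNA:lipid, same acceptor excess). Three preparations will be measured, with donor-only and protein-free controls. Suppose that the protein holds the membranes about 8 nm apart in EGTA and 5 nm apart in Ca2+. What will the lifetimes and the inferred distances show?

Transfer from Oregon Green to Texas Red falls steeply over these distances, so a narrower gap shortens the donor lifetime. Free acceptor liposomes, roughly 350 nm apart at 40 nM, contribute almost nothing.

The lifetime also depends on how many acceptor liposomes each donor holds, so could Ca2+ simply increase tethering? That would matter if many donors were unoccupied in EGTA. However, synaptotagmin-1 binds PI(4,5)P2 membranes through its polybasic patch without Ca2+, each donor carries roughly a dozen copies, and 30 minutes with excess acceptors allows ample encounters. Donors should be well occupied in both conditions. The DNA standards share the tether density and acceptor excess, so they should reproduce a similar geometry, including the donor dyes far from any contact.

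The donor-only and protein-free samples should therefore both give about 4 ns. Synaptotagmin in EGTA will shorten the lifetime modestly, and Ca2+ will shorten it further. The calibration should return approximately 8 nm in EGTA and 5 nm in Ca2+, with the wider gap less precisely determined because its FRET is weaker.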